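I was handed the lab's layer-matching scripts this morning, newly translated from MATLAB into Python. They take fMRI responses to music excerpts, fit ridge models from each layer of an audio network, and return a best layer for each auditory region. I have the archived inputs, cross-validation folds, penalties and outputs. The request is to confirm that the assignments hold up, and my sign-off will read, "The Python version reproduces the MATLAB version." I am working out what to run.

A hasty pass based on matching winners alone could miss a bug that shifts every score, so I will compare scores too. Do I also need representational similarity analysis? I would if I were claiming that a region corresponds to a layer, since even highly repeatable winners can change with the metric. But my statement concerns two implementations of one calculation, and another metric cannot test that. I will rerun the archived inputs with the saved folds and penalties, check scores to numerical tolerance, confirm the same layers, and sign off if they match.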